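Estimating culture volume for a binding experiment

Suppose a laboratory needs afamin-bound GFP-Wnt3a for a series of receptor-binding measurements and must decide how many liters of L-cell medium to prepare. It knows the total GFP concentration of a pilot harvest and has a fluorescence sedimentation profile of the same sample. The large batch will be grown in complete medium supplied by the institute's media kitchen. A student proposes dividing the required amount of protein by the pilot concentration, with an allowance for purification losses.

The fluorescence in such a harvest comes from several populations: albumin-associated background near 4.2 S, afamin-bound Wnt3a near 7.0 S, and high-molecular-weight forms from about 9.6 S upward. Even with functional afamin, the complex contributes only around a third of the signal and the large forms around half. The latter appear active and can be dissociated by Wnt-binding proteins, so a signaling assay cannot measure the complex either.

The first question is therefore whether the kitchen heat-inactivates its serum. Serum held at 56 °C forms the complex poorly, giving a smaller 7 S peak and mostly large assemblies. A pilot grown with unheated serum would then overpredict the yield.

Request unheated serum, or add purified afamin before culture. Since no dependable correction factor exists for heating, run pilots with the production lot unheated, heated, and heated with afamin. Sediment them unconcentrated and without detergent, and find f, the 7 S share of the c(s) area excluding background. For the chosen condition, volume = required amount/(background-subtracted GFP-Wnt3a concentration × f × fractional purification recovery).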